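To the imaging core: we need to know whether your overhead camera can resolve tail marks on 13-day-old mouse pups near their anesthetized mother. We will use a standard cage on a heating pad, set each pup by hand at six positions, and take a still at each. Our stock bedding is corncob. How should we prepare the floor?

Chilling is the usual concern with pups and an anesthetized adult, and your pad covers it.

Your setup also resembles tests that remove an animal from its normal cues, which can suppress any behavior that relies on them. On entirely clean bedding, most pups of this age may freeze instead of approaching their mother, probably because it is unfamiliar. That spoils approach measurements, which is why those trials use some soiled home bedding.

It can only mislead, however, if the answer depends on the pup choosing to move. You will position every pup yourselves, and a tail mark is just as legible on one that freezes. Use plain clean corncob, spread it level, and take your six stills.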